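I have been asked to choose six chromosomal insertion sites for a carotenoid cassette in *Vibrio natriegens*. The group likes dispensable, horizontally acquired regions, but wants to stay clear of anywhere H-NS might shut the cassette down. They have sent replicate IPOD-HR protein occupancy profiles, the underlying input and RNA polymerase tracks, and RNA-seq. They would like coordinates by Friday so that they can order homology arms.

I should build the exclusion map from both negative and positive domains before ranking any site. A low score looks like free DNA, but silencer-bound DNA can be depleted from the interphase that this assay collects. In *V. cholerae*, AT-rich acquired regions overlapping H-NS often form long troughs, whereas positive domains lean toward higher GC and metabolic genes. Choosing the lowest scores could put our cassette right inside silenced territory.

I will call domains normally, multiply the scores by −1, recompute the thresholds, and call again. A trough counts only if IPOD versus input shows it before polymerase subtraction, which can itself dig holes at busy genes. Both classes must also be reproducible, weakly transcribed, and well covered by unique input reads.

Comparing AT content and mobile elements will suggest which class carries H-NS, although I will place the six sites outside both. That assignment remains provisional without binding or deletion data from our strain, so I will ask the group to measure cassette expression at each site.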